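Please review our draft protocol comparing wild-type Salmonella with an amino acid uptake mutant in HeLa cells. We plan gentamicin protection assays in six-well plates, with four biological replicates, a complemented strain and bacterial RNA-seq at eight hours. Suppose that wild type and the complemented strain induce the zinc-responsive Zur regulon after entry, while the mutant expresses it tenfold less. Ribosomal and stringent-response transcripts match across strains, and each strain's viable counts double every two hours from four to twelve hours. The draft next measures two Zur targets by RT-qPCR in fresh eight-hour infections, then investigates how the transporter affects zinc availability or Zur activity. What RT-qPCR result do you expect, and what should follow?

Zur represses its targets when zinc is plentiful, so lower expression suggests that the mutant either has more available zinc or keeps Zur active for another reason. Before crediting the transporter, I need to consider whether the mutant simply fails to grow. An amino acid uptake defect could stall the bacteria, which would then never dilute their zinc enough to induce the regulon, and RT-qPCR would faithfully reproduce that indirect effect.

The counts rule this out. Every strain doubles every two hours from four to twelve hours, a sixteenfold increase spanning the sampling time. Viable counts only measure net growth, but the matching ribosomal and stringent-response transcripts independently argue against starvation or a different growth state.

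I also wonder about location, since Salmonella in HeLa cells occupies both vacuoles and cytosol, where metal supplies may differ. However, cytosolic bacteria replicate much faster, so a redistribution large enough to explain a tenfold difference should have disturbed the growth curves or ribosomal transcripts. A secondary mutation or polar effect is unlikely because complementation restores induction. Poor recovery of bacterial RNA could make individual genes noisy, but would hardly suppress a coherent regulon across four biological replicates while sparing those other transcripts.

What remains is a transporter-dependent effect on zinc sensing or supply. That is chemically plausible, since some amino acids bind zinc, although these data do not establish the mechanism or show that it is direct.

I therefore expect both targets to be roughly tenfold lower in the mutant, a little over three cycles later after normalisation to bacterial reference transcripts, with the complemented strain close to wild type. The risk of chasing a growth artefact is small. I would run the RT-qPCR as drafted and, with that confirmation, move on to how the transporter affects zinc availability or Zur activity.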